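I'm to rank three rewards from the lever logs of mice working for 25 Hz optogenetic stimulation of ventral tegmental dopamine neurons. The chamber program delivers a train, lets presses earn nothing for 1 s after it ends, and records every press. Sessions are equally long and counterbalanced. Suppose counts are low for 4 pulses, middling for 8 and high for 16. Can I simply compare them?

I'd be wary if the lever came back the instant stimulation stopped, because mice then press about equally for these lengths. But this program already imposes a second's wait after every train. Labs see different results with such waits, so I should check that the trains separate here, and graded counts would show just that.

I have no reason to redesign or correct anything. I'll take presses rather than trains delivered, compare them within each mouse, and report that 16 pulses sustains the most pressing, followed by 8 and then 4.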